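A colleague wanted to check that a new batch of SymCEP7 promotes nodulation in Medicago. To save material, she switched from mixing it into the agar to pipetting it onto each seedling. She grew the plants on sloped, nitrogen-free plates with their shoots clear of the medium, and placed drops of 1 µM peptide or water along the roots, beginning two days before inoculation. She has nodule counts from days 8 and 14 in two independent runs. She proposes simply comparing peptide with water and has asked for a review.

The concentration of SymCEP7 that promotes nodulation depends on which organ receives it. Its receptor, CRA2, acts in the shoot vasculature, and most peptide applied to roots stays outside the endodermis. Drops on the cotyledon petioles bypass that barrier, which probably explains why they promote nodulation at just 10 pM to 10 nM, do nothing detectable at 100 nM, and give fewer, later nodules at 1 µM. A change of delivery therefore deserves a look at where the liquid lands.

Her drops went onto the roots. The peptide faces the same barrier as before, and about 1 µM is the appropriate concentration for that route. Diluting to 10 nM would make a good batch look inactive. Her two-day lead is also right, since root-applied peptide takes about 48 hours to appear in the root vasculature. She needs no new dose series and should proceed as proposed.

1. Tabulate nodules per plant with the treatment, plate, run and scoring day. Keep healthy plants with no nodules in the table, because their zeros are real observations.

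2. Plot peptide beside water for each run, to see whether the runs agree in direction.

3. Compare the day 14 counts using a count model, such as a negative binomial regression, with treatment and run as factors. Allow for plants sharing a plate, and use a two-sided test unless a direction was specified beforehand.

4. Examine day 8 separately for a difference in early nodulation. Counts from the same plant on two dates are not independent replicates.

5. Report the ratio of treated to control means with its confidence interval, stating the concentration, application site and start time.

A consistent increase over water would support accepting the batch as active on roots. Her design and planned comparison are sound as they stand.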